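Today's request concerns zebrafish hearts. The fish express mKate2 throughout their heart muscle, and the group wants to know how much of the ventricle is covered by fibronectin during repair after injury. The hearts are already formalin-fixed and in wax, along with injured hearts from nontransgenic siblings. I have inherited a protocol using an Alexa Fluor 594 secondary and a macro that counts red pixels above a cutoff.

Those pixels will come from anything the Texas Red filters pass, including mKate2, which can stay fluorescent through fixation, embedding and dewaxing. I could count muscle as fibronectin and overestimate coverage severalfold. Survival is known qualitatively from mouse airway, so I must check fish myself. I will image DAPI-only sections of injured transgenic and sibling hearts at identical settings, looking for extra signal in muscle. I will then stain with Alexa Fluor 647, excite near 640 nm, and confirm that the reporter-only section gives almost no area at my cutoff.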